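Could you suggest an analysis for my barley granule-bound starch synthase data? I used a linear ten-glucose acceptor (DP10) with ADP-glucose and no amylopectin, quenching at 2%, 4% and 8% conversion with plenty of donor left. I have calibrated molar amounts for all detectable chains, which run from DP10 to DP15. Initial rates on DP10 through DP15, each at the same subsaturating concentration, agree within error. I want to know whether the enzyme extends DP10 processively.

Most people would first compare the products with a Poisson distribution, and here that is the right choice. It misleads when an acceptor and its products react at different rates. With the barley enzyme, that happens on DP7, just below a roughly threefold rise in activity. Your DP10 lies above that step, and your measured rates are flat across the products you see, so proceed with the data you have.

For each sample, calculate m, the mean number of glucoses added per chain, counting unreacted DP10 as zero. A distributive enzyme gives a fraction exp(−m)m^j/j! of chains with j additions.

Next, divide the amount of DP12 and longer by the amount of DP11 and longer. The distributive expectation is about half the conversion, or roughly 1%, 2% and 4% for your samples. Plot your observed fractions against conversion and extrapolate to zero. An intercept clearly above zero supports processivity, whereas agreement with the Poisson line supports release after each transfer. State the conclusion for DP10 without amylopectin.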